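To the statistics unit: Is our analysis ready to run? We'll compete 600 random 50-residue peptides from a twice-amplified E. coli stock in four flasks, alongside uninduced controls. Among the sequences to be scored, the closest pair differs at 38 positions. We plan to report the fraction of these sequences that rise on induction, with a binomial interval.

From the unit: Growth differences unrelated to expression are the usual concern, and your uninduced controls address them.

Counting entries from a propagated collection also raises the question of shared ancestry. Where mutation has produced families a residue or two apart, one founder is counted many times, distorting the hit rate and making the interval too narrow. That requires near matches among the sequences being scored, however, and your nearest neighbours are 38 residues apart. Every peptide is a family of one.

Run it as written. Divide the number of significantly rising sequences by the number scored, use those same counts for the binomial interval, and describe the result as the rate among detectable peptides in this library.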